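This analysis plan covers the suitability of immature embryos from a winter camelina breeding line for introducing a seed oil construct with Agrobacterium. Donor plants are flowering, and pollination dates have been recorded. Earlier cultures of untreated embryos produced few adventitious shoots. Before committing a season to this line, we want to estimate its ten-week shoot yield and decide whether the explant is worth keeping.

Judge the explant on embryos that have been both pricked and inoculated, then grown without selection. Untreated cultures are not a best case. Pricking can roughly double yield, and subsequent inoculation can more than double it again, despite having little effect on intact embryos. Testing the factors separately could lead us to reject a productive explant.

**Allocation.** Embryos will be excised 12–14 days after pollination at the mid-walking-stick stage (1.2–1.6 mm) and pre-cultured for three days. At least three dishes of 20 will be randomized to each of five arms: untreated, inoculated, pricked, pricked and inoculated, and pricked and mock-inoculated. The combined arm has first claim on scarce material.

**Treatment.** Pricked arms will receive three to five hypocotyl punctures with a 0.3 mm needle immediately before any immersion. The inoculum will be at OD600 0.3–0.6 with 150 µM acetosyringone, and the mock will omit only the bacteria. Immersed embryos will be held at 450 mbar for three minutes, vented slowly, left twelve minutes, and blotted. All arms will spend 48 hours in darkness at 21°C, followed by four weeks of shoot initiation, two of elongation, and four of rooting with 150 mg/L Timentin and no hygromycin.

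**Analysis.** The outcome is adventitious shoots per starting embryo, with the dish as the unit. A two-way model of the four main arms will test whether inoculation adds more shoots after pricking. Support for this interaction is preliminary, and our line may differ. Comparing the combined and mock arms will separate bacterial effects from those of media and handling.

**Decisions.** Suitability will be judged on the combined mean. Material needs will equal that mean times embryo number, provisionally three shoots per embryo, with a recount during elongation. Transgenic yield will be measured separately under selection, without this multiplier, and every plant will be tested by PCR because most may be negative.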